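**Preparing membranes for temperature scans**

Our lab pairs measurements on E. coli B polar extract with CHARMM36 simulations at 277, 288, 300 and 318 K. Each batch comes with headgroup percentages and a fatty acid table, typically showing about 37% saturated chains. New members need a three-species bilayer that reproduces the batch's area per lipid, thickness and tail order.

The customary shortcut is to pick the most abundant native lipids, but this raises saturation and removes chain variety, encouraging artificial order in the cold.

1. Classify every measured chain as saturated, unsaturated or cyclopropanated, because small peaks add up.
2. Use oleoyl (18:1 Δ9) in place of native Δ11, and use cy17:0 cis-9,10 for cyclopropanes. Central kinks help counter the uniform packing.
3. Begin with 72% POPE, 23% PG bearing two cy17:0 tails, and 5% cardiolipin bearing one cy17:0, one oleoyl and two palmitoyls. Omitting saturated tails from PG holds saturation near 39%.
4. Adjust to the batch's headgroups and chain classes, since excess saturation promotes gel. For each class, divide its abundance-weighted chain count by the abundance-weighted total, counting four chains per cardiolipin.
5. Compare area, thickness and trans fraction, including their slopes, with a full-composition model, because other labs have had uneven success. Run microsecond replicates at 277 K, where ordering develops slowly.
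6. Keep the full composition for permeability, compressibility and lipid sorting, because the adjustment only addresses structure. Revalidate if you change force fields.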